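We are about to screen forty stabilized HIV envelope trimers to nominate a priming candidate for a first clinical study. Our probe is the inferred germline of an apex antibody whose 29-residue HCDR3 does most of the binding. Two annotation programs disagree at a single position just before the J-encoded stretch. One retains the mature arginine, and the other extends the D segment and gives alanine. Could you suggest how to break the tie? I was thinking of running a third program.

A third program would give you another estimate of what happened in your original donor. Your probe needs to represent trial participants, who each recombine their own heavy chains. Differences in trimming, nucleotide addition and J contribution mean that their usual residue could be one that neither program proposed. I would find that residue directly.

First, get deep heavy-chain repertoires from several HIV-unexposed people. Aim for hundreds of millions of sequences or more, since relevant precursors can fall below one per million.

Next, revert the D and J residues that are plainly templated. Turn the stretch from the D motif through the J-encoded end of HCDR3 into an amino acid search pattern, with the original spacing and the end anchored. Where D positions have mutated, allow either the germline or mature version. Make the disputed position a full wildcard. This matters most, because a search limited to arginine and alanine could never reveal a commoner alternative.

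Run the pattern on 29-residue HCDR3s, allowing anything at the V-D junction, and extend to other long lengths if you get few hits. Keep one count per clonotype per donor so that a large clone gets only one vote. Then tabulate all twenty amino acids, dividing each count by the total matches.

Build the probe with the top residue. Keep it even if fewer trimers bind, because restoring arginine to rescue the signal could lead you to nominate a trimer that ordinary precursors ignore. Verify that the winner comes from independent clonotypes in multiple donors and holds when each donor is omitted. If the numbers are small or almost level, say that the assignment is uncertain.

The supporting evidence is slim, and it does not establish better priming in humans. Your probe may also retain mature residues elsewhere, and even tight binding to it does not guarantee binding to real precursors. Test your finalists against a range of repertoire-derived junctions before nominating one.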